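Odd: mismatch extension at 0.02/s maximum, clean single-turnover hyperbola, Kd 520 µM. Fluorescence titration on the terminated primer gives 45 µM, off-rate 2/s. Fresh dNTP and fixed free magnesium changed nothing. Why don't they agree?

Most likely both numbers are right, but measure different things. An off-rate of 2/s is a hundred times your maximum rate, so binding should equilibrate before chemistry, and extra equilibrated conformations can't explain the twelvefold gap. Even so, a clean hyperbola doesn't make 520 µM a binding constant.

1. The terminator changes binding. Removing the 3' hydroxyl alters metal coordination and how the primer end sits, which may matter greatly at a mismatch. The gap is only about 1.5 kcal/mol. You can titrate a nonhydrolysable dNTP analogue against both primers, but these can be poor mimics.

2. A second dNTP may bind weakly and accelerate chemistry. Rates would then keep rising after the active site fills, and can still look hyperbolic. This fits your pattern, though such a site is unproven.

3. The substrates or conditions differ. A fluorophore near the active site, particularly 2-aminopurine, can change the stability of a mismatched end. Measure extension on the extendable version of the fluorescent DNA, in the titration buffer and at the same temperature.

4. Fluorescence reports a nonproductive complex. The dNTP might bind tightly to a misaligned primer end, so check whether a neighbouring template base allows slippage. However, a nonproductive state in rapid exchange would lower kpol and tighten the kinetic Kd as well. To explain your gap, it must be a separate or very slowly exchanging population, which should show up as reduced product amplitude or a slow second phase.

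5. The DNA isn't saturated with enzyme in the extension assay. Nucleotide then has to pull the complex together, raising the apparent Kd. Repeat a low dNTP point with three times the enzyme, and redo the series at saturation if the rate rises.

I'd start with stopped-flow binding on the fluorescent DNA with a normal 3' hydroxyl, using about 10 µM to 2 mM dNTP. Binding should finish within two seconds, when at most 4% has extended, so you don't need a terminator. Plot that early amplitude against concentration. A Kd near 520 µM implicates the terminator, while a much lower one sends you to the other four.

If the gap survives these controls, fit the raw fluorescence and extension data globally, adding a dNTP-activated branch only if simpler models fail. Check its confidence contours and flux, since it may matter only above physiological concentrations.

Report 520 µM as the Km for extension and 45 µM as the net Kd for the terminated complex.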